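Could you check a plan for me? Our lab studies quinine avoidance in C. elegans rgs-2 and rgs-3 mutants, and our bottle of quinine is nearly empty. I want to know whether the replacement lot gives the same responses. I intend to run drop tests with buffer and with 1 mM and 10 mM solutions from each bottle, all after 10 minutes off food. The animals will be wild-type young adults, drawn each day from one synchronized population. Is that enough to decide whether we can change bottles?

Yes, a single matched wait suits this comparison.

You would need more if you were asking how the mutations change avoidance. RGS mutants switch from poor responses to hypersensitivity at a time off food that depends on genotype, roughly 30 minutes for the singles and 45 to 60 for the double. Comparing those strains takes a time course of at least an hour, with wild type throughout, because one time point can catch them on opposite sides of the switch.

Your animals are all wild type and come from one population. Their avoidance will decline off food, but on the same schedule for both bottles. Keep your design and run it as follows.

1. Decide beforehand how large a difference between lots you could tolerate.
2. Check that both bottles contain the same salt and hydrate. Make the solutions on the same day in one batch of buffer, and have someone code the tubes.
3. Assign animals to solutions at random. Stagger their transfers to unseeded plates so that each group is tested close to 10 minutes, and alternate the lots through the session.
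4. Put a drop ahead of a forward-moving worm and record whether it reverses within four seconds of contact. Use each worm once.
5. Score at least 40 animals per solution over three days. That pins a difference down only to about 20 percentage points, and halving the uncertainty takes about four times as many.
6. At each concentration, subtract the fraction responding to the old lot from the fraction responding to the new one, and calculate a confidence interval. Check that buffer responses are low and that the days broadly agree.

If both intervals fall within your tolerance, change bottles and record the lot number and date. If they are too wide to decide, run a larger comparison at the same wait.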